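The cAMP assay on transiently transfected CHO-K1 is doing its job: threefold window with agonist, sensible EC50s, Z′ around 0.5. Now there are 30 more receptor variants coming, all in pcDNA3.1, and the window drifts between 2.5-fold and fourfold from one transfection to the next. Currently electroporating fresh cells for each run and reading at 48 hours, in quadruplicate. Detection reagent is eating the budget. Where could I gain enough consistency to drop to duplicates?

Your biggest gain should come from electroporating one large batch per variant and freezing assay-ready aliquots, so every run uses the same transfection.

- Pool the cuvettes for each variant, let the cells recover for 24 hours, and freeze single-use vials in serum with 10% DMSO.
- Thaw, plate a fixed number of viable cells, and read the next day.
- Put wild type from one reference batch on every plate, with basal and forskolin controls.
- Convert signals to cAMP using a standard curve before normalizing, since the raw response is usually nonlinear.

Freezing tackles drift between runs, but duplicates also depend on scatter between wells. Titrate cell number once to widen the window, keep cells mixed while dispensing, and include 0.5 mM IBMX if you don't already.

First, reanalyze your existing plates using only two of the four wells. If EC50s stay within about twofold and your conclusions hold, you can use duplicates now. Then compare frozen with fresh wild type over three runs before banking all 30.

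If freezing weakens the response, use fresh cells at a fixed passage range and confluence, normalized to same-day wild type. Moving from 96-well to low-volume 384-well plates, if you haven't yet, could save even more reagent than duplicates.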